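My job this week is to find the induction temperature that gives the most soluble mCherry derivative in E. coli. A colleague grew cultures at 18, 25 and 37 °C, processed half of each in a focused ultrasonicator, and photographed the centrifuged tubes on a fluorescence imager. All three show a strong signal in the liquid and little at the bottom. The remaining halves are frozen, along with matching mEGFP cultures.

A quick report would call all three temperatures equally good, although ultrasound may have dispersed fluorescent aggregates into the liquid. I'll extract the frozen halves without ultrasound, rocking them for 15 minutes in gentle B-PER detergent at 4 mL/g. After 10 minutes above 20,000 × g, I'll resuspend the pellets to matching volumes and calculate the supernatant's share of the combined, background-subtracted fluorescence. The mEGFP will verify lysis at each temperature. Not every lab sees this bias, so I'll check by measuring sonicated portions the same way.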